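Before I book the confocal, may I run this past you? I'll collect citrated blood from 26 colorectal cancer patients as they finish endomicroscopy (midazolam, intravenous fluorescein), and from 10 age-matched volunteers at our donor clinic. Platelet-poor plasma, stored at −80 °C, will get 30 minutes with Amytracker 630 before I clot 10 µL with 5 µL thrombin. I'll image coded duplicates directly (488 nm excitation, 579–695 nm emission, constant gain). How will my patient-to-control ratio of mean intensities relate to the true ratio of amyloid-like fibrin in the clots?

Only your patients receive midazolam and fluorescein, so both deserve a look. Midazolam is dilute and doesn't absorb at 488 nm, but fluorescein is excited almost optimally there. A typical 500 mg dose leaves roughly tens of micromolar or more in plasma at the end of endomicroscopy. It survives centrifugation and freezing, and your unwashed clots will retain it.

Although fluorescein peaks near 515 nm, roughly 5–10% of its emission extends beyond 579 nm. Albumin binding quenches it only partly, so at these concentrations that tail could rival or exceed the Amytracker signal. Mean intensity counts both, and coding and constant gain cannot separate them. Patients could look brighter even with identical fibrin, probably with a diffuse glow between the fibres.

Your ratio will most likely overestimate the true ratio of amyloid-like fibrin, possibly severely. Draw patient blood before the fluorescein, ideally before sedation too. Clots made without Amytracker from a few paired pre- and post-injection samples will show how large the contribution is. If you must use post-procedure plasma, subtract each sample's own unstained clot or unmix the spectra, and consider 561 nm excitation, which largely avoids fluorescein, after checking that it gives enough Amytracker signal.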